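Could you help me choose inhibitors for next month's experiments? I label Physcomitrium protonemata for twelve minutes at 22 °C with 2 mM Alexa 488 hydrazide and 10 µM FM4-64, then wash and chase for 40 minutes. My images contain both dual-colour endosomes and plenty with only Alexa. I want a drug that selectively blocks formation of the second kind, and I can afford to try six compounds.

Before ordering drugs, test whether that population survives a change in loading. The moss wall may deliver the dyes to the membrane at different times, creating single-colour vesicles without any separate pathway.

Give prechilled filaments both dyes together for about 45 minutes on ice, letting them penetrate while uptake is paused. Wash cold, chase warm for your usual 40 minutes, and compare with your current protocol. The timing is borrowed from Chara, so confirm recovery. Screen only if Alexa-only endosomes persist after overlap plateaus with longer loading and you have checked detection limits.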